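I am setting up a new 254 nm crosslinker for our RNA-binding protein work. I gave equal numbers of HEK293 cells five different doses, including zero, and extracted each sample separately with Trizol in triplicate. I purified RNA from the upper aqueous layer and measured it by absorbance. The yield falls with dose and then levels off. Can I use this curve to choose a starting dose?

Your readout is RNA in the aqueous layer. Separate extractions mislead when interphase protein enrichment is taken as proof of binding, because UV also increases the free protein recovered there. That question calls for pooled isotope-labeled cells and an RNase gel shift, but interphase protein never enters your measurement.

Go ahead with the ordinary comparison. For each dose, calculate the fraction of RNA lost from the aqueous layer as 1 − (irradiated yield/zero-dose yield). Plot the means with their spread, and start with the lowest dose near the plateau to limit RNA damage.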